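A plant biologist would naturally expect that bathing tomato tissue in the inducer of its regeneration genes would give the most plants. It gives crowds of arrested embryos, possibly through competition or overexpression. A small bead of inducer yields fewer embryos, but ones that can mature.

Bifidobacteria fed a milk oligosaccharide as their only sugar can likewise grow to a lower density at the customary high concentration than at a moderate one. The reason is unknown. In each case, generous treatment makes capable material look poor.

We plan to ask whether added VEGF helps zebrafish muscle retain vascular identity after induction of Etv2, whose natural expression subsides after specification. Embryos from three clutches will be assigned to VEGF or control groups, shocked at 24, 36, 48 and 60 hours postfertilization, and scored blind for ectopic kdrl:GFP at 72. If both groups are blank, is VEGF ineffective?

Both groups sit at the top of a dose range that our plan leaves unexplored, where useful output may already have fallen away. The shocks are our inducer bath or surplus sugar, and lasting green cells are the harvest. The resemblance is only in pattern, but it warns that the schedule could flatten both groups and hide a benefit.

With Etv2, repetition does remove the response: one shock gives plentiful ectopic cells, and four at this spacing leave practically none. Toxicity or loss of identity may be responsible. Two blank groups would therefore not rule out a benefit from VEGF.

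1. Give one 30-minute shock at 38.5°C at 24 hours, alongside two-shock and four-shock groups.
2. Include equally heated siblings lacking inducible Etv2.
3. At 72 hours, score ectopic cells, native vessels and edema.
4. Test VEGF on a schedule that leaves countable cells.
5. In cultured human cells, which can convert under sustained ETV2, also test several continuous days with and without withdrawal.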